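Dear student,

Magnetic beads carrying the ACSA-2 antibody are meant to pull astrocytes out of dissociated brain. In juvenile mouse forebrain they also retrieve many cells of the myelin-forming lineage, probably because some bear the same antigen. Sequence the catch, and you may credit astrocytes with their neighbours' transcripts.

Immunologists meet something similar when sorting dendritic cells from marrow grown with the factor FLT3L. Their usual surface markers also select precursors, which swallow antigen avidly but activate T cells poorly. The dendritic cells then seem hungrier and less stimulating than they are.

Both methods assume that whatever carries a label is one kind of cell. Now for your plan.

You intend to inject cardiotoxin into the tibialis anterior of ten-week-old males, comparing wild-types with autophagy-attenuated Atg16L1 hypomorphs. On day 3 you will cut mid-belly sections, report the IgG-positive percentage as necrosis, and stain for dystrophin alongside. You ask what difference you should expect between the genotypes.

You too are defining a population by a label, in conditions where others may acquire it and swell the total. Dead fibres are your astrocytes or dendritic cells, and fibres that are merely permeable are the unwanted passengers. Expect the mutants to look far worse, perhaps by tens of percentage points. They may really have more necrosis, but your count couldn't say how much.

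In this line, fibres across most of the muscle can admit IgG and apparently live. The evidence is thin and the mechanism unknown. Dystrophin won't help you decide, since it moves inside leaky and necrotic fibres alike.

Please add nuclear and laminin stains, and call a positive fibre leaky if it has normal size and shape, peripheral nuclei and no surrounding infiltrate. Judge size against uninjured muscle of the same genotype. Then collect another group around day 6. Survival should leave full-sized fibres with dystrophin back at the membrane, whereas replacement should leave small, centrally nucleated fibres expressing embryonic myosin.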